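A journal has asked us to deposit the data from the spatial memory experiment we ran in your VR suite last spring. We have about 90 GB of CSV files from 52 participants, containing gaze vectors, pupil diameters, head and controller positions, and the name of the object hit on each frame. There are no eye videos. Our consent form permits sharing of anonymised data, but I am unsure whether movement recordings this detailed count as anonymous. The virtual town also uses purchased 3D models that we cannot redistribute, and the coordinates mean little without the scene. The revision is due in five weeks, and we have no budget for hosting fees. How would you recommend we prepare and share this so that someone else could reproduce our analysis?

I would put the code and derived data on Zenodo openly, and the raw recordings in a restricted record under a data use agreement. Head and hand movements can identify people, so treat those as pseudonymised. Ask your data protection officer and ethics committee this week whether your consent covers restricted sharing, and tell the editor your plan.

For the open record, include trial measures and fixation tables with object names, using fresh random IDs and no dates. Add a README covering columns, units, axes, exclusions and software versions. If raw sharing is refused, this still reproduces your statistics.

Zenodo is free up to 50 GB per record. Converting to Parquet with zstd compression, one file per participant, should get you under that. Your university repository is better if it can handle access requests for you long term.

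Replace the town with a table of object names, positions, rotations and bounding boxes, plus a labelled map and a list of the purchased assets and versions. Your logged hits let people rerun the analysis without the models, though new raycasts against boxes will be approximate.

By week four, have a colleague regenerate your figures from the open files alone. Reserve the DOI now so it can go in the revision.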